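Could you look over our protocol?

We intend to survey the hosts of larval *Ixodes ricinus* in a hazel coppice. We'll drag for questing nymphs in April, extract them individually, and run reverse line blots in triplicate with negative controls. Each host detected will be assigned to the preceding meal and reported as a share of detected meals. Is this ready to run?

**Reply**

Assigning a persistent signal to the latest event can go wrong when older material remains. Wounded zebrafish muscle fibres can turn red, probably from protein left by killed cells, and be mistaken for fresh repair. In adult ticks, larval host DNA can likewise survive two molts and pass for the nymphal meal, even as a lone detection. Results vary among labs, so anyone using adults should check.

That confusion requires two meals. Your questing nymphs have fed only once, so the host that you detect is the larval host. Go ahead as written, counting each host once per tick and dividing by all host detections.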